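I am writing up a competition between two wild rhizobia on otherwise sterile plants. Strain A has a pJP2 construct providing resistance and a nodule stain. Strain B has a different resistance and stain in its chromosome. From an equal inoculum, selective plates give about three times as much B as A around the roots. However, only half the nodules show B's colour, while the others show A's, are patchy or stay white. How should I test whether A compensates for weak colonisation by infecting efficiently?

Check that your plates detect all of A before studying infection. White and patchy nodules suggest that it is dropping its plasmid, which happens in some wild rhizobia even with pJP2's par system. With separately marked strains, the apparent index is the true index multiplied by the fraction retaining the plasmid.

1. Culture A alone for roughly 20 unselected generations. Also inoculate it alone onto plants and harvest on your usual day.
2. Plate both without antibiotic, then patch 100 or more colonies from each onto selective agar. Call the resistant fraction from plants r.
3. If loss appears, recover colonies nonselectively from mixed plants and fingerprint those with neither resistance. A rougher alternative is to divide A's resistant count by r.
4. Divide the corrected final A:B ratio by the inoculum ratio. If loss is heavy, repeat with a chromosomal tag validated against A's parent.

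You can credit white nodules to A because B stains stably and no other rhizobia are present. If A's root deficit survives these checks, colonisation and nodulation may truly differ.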